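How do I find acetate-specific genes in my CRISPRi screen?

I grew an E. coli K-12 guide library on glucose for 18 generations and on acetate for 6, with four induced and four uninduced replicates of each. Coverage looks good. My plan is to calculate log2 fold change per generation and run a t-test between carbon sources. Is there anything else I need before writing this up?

Best answer: Check that glucose fold changes really are triple the acetate ones by plotting them with a smooth curve. A guide that bottoms out at −5 in both would score −0.83 per generation on acetate and −0.28 on glucose. Every replicate shares that artifact, so your t-test could easily call it a hit.

If the trend bends or has the wrong slope, do this:

1. Convert to counts per million, drop poorly covered guides, and average each carbon source's uninduced replicates to get b.
2. Turn each induced abundance x into strain doublings, m + log2((x + 0.5)/b), with m set to 18 or 6.
3. Put all eight induced columns into N and run limma's `normalizeBetweenArrays(N, method="cyclicloess")` to get n*.
4. Replace induced counts with b × 2^(n* − m), rescaled to their original totals and rounded.
5. Replot, then test the interaction in DESeq2's `~ condition * exposure`. A slope near one calls for 0/1 exposure, while a slope near three calls for generations of induction.

Ribosomal genes should now rarely be hits. The approach hasn't been benchmarked and assumes most guides behave alike on both substrates, so grow your best candidates individually.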